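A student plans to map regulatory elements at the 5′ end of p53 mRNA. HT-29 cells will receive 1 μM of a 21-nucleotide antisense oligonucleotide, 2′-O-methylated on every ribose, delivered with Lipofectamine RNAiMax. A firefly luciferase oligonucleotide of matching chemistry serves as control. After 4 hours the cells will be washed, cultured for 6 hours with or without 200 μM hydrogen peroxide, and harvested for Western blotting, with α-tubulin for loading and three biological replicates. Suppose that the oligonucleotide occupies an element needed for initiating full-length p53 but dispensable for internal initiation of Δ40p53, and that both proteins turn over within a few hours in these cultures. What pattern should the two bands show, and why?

Your oligonucleotide could in principle do more than block its site, so I first considered whether it would destroy the message and lower both proteins. RNase H needs a stretch of DNA-like residues paired with RNA, and a strand methylated on every ribose offers none. It should act as a steric blocker, leaving the mRNA available for internal initiation.

The lipid and the fairly high oligonucleotide dose can stress cells and alter translation, but your luciferase control shares those exposures, and the wash removes external complexes without undoing uptake. Peroxide can dampen cap-dependent initiation and alter p53 stability, so compare oligonucleotides within each peroxide condition. These effects may change the size of the response but are unlikely to reverse it.

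HT-29 carries mutant p53, which is often long-lived and could mask a translation block. With the turnover you specify, however, six to ten hours is enough. As a rough illustration, a three-hour half-life leaves a quarter to a tenth of the pre-existing protein.

You should therefore see a weaker full-length band relative to tubulin and the luciferase control, while the lower Δ40p53 band persists, raising the Δ40p53 to full-length ratio. Full-length protein decays without being fully replaced, whereas internal initiation at codon 40 continues. Expect this with or without peroxide. Δ40p53 might rise somewhat, but your assumptions do not require it. Use an antibody against the central or C-terminal region, since DO-1 recognises an epitope that Δ40p53 lacks.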